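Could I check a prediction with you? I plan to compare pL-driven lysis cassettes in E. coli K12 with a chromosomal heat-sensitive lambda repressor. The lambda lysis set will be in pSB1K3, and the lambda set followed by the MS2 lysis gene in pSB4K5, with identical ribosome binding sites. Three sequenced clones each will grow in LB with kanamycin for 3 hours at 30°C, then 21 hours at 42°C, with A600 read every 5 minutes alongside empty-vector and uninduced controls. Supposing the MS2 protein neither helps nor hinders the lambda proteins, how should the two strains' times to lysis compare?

My first thought is that identical promoters and ribosome binding sites, with a neutral MS2 protein, ought to give identical timing. But that way of comparing cassettes relies on equal numbers of templates, and these backbones don't provide them. pSB1K3 has a pUC-type origin, at roughly 100–300 copies per cell, while pSB4K5 has a pSC101 origin, nominally about five. The pUC copy number also tends to rise at 42°C.

Would that matter for timing? Lambda holin accumulates until it reaches a critical membrane concentration and then triggers, so its synthesis rate sets much of the clock. A modest dosage difference might be lost in five-minute readings, but this one is nominally twentyfold or more. Expression will saturate, and heating and protein synthesis impose a minimum delay, so I wouldn't expect a twentyfold time difference. Tens of minutes seems a reasonable rough estimate.

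I also have to consider the repressor. It naturally controls the operators of a single prophage, and here a chromosomal gene must cover hundreds of pL copies. The pSB1K3 strain may therefore leak at 30°C, giving holin a head start or selecting broken cassettes. Poor uninduced growth would reveal leakiness, whereas a clone that grows well and never lyses would suggest mutation since sequencing. Empty vectors can't correct for either dosage or leak, because they carry no lysis genes.

I expect the lambda-only pSB1K3 strain to lyse earlier, provided its cassette stays intact, and the lambda-plus-MS2 pSB4K5 strain to lyse later. That would look like inhibition by MS2 even though the protein is doing nothing. To test the gene combination, I would put both cassettes in pSB4K5, induce at matched density and compare the first fall in A600. Under your assumption, those two strains should lyse at about the same time.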